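A hurried pharmacologist might decide that a fresh nitric oxide donor doesn't inhibit a brain receptor, because responses are no lower than with a spent batch. Yet donor aged in light and air can almost abolish those responses itself, probably through unidentified breakdown products. Real inhibition disappears in the comparison.

Any control that is presumed to have lost its activity with time can mislead in this way. If it still pushes the measurement in the treatment's direction, the treatment gets too little credit.

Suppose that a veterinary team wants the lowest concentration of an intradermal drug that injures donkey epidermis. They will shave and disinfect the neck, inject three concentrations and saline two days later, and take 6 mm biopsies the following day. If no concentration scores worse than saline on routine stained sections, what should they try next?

Raising the dose is tempting, but this design also trusts time to make a control inactive, and any lingering activity will narrow the contrast. The rested skin corresponds to the spent donor, and epidermal loss to the suppressed response. If preparation has already removed patches of epidermis, the drug has less to destroy, and the harmful threshold will be set too high. Here, though, the suspect is an old injury persisting, so the aim is to avoid inflicting it.

In horses, shaving and antiseptic scrubbing can leave microscopic ulcers and inflammation for days under a normal-looking surface, including at control sites. In donkeys this is a suspicion, which the team can settle by comparing untouched skin with prepared, uninjected skin at three days. If only the prepared skin is ulcerated, they should repeat the same concentrations after gentle clipping, with shaving delayed until just before biopsy. Since that remedy is unproven, both extra controls should stay in the repeat, with the epidermis scored separately and blind.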